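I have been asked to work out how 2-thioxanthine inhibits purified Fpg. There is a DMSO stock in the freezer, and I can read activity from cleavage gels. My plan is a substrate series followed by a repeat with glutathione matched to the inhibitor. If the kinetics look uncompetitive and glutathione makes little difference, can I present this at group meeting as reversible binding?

Those results would leave oxidation wide open. In DMSO, 2-thioxanthine forms a disulfide that oxidises Fpg's zinc finger, ejects zinc and inactivates the enzyme irreversibly. At 10 mM compound, matching thiol slows zinc loss only about twofold at best, which my endpoint gel could easily miss.

So I need rates. I'll mix 5 µM Fpg with 100 µM of the zinc indicator PAR, add 10 mM compound or solvent, and follow absorbance at 500 nm against zinc sulfate standards. Fitting zinc per enzyme to A(1 − exp(−kt)) lets me compare k with and without 10 mM glutathione. Glutathione alone gets its own control.

That won't tell me why zinc leaves. I'll also assay activity at 0.2 mM compound with and without 1 mM TCEP, added before Fpg, beside solvent and TCEP-only reactions. TCEP reduces disulfides essentially irreversibly, and this excess largely prevents the inhibition. The freezer stock goes for LC-MS, and I'll test fresh, reduced compound without DMSO.

I expect zinc release, TCEP protection, disulfide in the stock and inactive fresh compound. With those in hand, I'll present the mechanism as finger oxidation by the stock's disulfide.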